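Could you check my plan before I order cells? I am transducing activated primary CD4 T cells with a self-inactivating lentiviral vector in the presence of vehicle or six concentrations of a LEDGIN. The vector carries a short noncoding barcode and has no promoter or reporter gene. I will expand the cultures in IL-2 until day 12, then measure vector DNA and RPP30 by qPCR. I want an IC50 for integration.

Your day 12 harvest is suitable. Late counts can mislead when dividing T cells that express viral genes are outgrown, because a drug that silences proviruses then helps preserve them and looks weaker. Your vector has no promoter or reporter, so there is no expression burden for the LEDGIN to relieve.

Go ahead and let division dilute the unintegrated DNA. Calculate copies per cell as twice the ratio of vector to RPP30, divide each value by the vehicle value, and fit against log concentration to obtain the IC50.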